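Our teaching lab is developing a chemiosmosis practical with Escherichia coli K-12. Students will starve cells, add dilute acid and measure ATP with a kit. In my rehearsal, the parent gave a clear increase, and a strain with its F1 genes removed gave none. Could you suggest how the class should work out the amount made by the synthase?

Your only blank is a starved mutant whose ability to make ATP is untested. Its substrate-level production might also be failing, while a competent FO deletion might still respond to acid. Zymomonas can behave this way, but E. coli needs its own check.

Hand out the parent and both deletions. Have students treat portions of each starved suspension with acid, water or 5 mM glucose, then calculate ATP gains per biomass above the water control. Only mutants matching the parent on glucose may be subtracted from its acid gain, giving a tentative synthase contribution. If none matches, the answer is "undetermined."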